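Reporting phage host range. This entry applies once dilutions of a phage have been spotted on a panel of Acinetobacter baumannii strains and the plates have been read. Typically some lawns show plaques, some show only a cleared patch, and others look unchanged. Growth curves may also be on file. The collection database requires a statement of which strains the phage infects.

1. Accept discrete plaques as infection. Leave other pairs open, because clearing can occur without replication, and both lawns and growth curves can miss replication in broth.
2. Choose an indicator strain on which the phage plaques countably. This is essential, since progeny may be invisible on the test strain.
3. Dilute each overnight test culture 1:100 into 6 ml LB with about 10^4 PFU/ml phage, in triplicate. A low dose makes amplification obvious.
4. Include a known host to confirm activity, phage alone to measure carryover, and bacteria alone to expose prophages or inhibitors.
5. Shake at 37°C for three days, transferring 1:100 daily to dilute away the input.
6. Sample before transfers and at the end, filter out the cells, and titre on the indicator. Final carryover is at most about 1 PFU/ml, whereas a 5 µl spot detects 200 PFU/ml.
7. With clean controls, enter "replicates in liquid" for titres staying well above carryover, or "no infection detected" if the phage vanishes. Log lawn results separately.
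8. Repeat late or single-replicate positives from the original stock, because they may be mutants.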